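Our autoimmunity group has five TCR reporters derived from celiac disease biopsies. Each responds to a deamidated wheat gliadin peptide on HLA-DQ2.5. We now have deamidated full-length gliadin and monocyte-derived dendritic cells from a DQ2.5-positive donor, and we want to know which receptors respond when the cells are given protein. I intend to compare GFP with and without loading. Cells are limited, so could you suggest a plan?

Your intended comparison will do the job. The deciding question is whether the presenters can supply the antigen themselves. With a ubiquitous self protein they may, and a genuine TCR can then fire on unloaded cells and show little further rise. Although celiac disease is autoimmune, your receptors target a wheat protein that human cells do not make. You need not spend cells on blocking unloaded wells, comparing monocytes, or knockdown.

1. Load dendritic cells with a titration of gliadin during overnight LPS maturation. Mature an unloaded portion with the same vehicle.
2. Culture 50,000 reporters with 50,000 dendritic cells overnight, in replicate.
3. Include reporter alone, cognate peptide, and an irrelevant TCR. To confirm restriction, add anti-HLA-DQ or its isotype to loaded wells at 10 µg/mL.
4. Calculate loaded minus unloaded percent GFP-positive cells, taking your threshold from replicate variation and the irrelevant TCR.

Count a blockable rise as recognition of antigen from the added protein. If a reporter answers only to peptide, suspect inefficient processing, provided its baseline is low and the loaded cells activate another line.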